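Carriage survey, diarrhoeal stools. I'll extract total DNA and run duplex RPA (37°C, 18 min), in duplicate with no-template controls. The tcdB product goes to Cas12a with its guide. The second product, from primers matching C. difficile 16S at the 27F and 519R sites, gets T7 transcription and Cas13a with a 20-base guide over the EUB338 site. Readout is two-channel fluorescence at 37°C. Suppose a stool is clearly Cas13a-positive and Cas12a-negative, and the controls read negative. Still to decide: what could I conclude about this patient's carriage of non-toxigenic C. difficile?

Imagine that you record this patient as a non-toxigenic carrier and culture then finds no C. difficile. Your no-template controls would have missed the error, because they contain no stool DNA. The step to examine is what makes the 16S channel specific to this species.

Nothing in the design does. The 27F and 519R sites are conserved regions used to amplify bacteria broadly, and EUB338 is the classic general bacterial probe site. Copying those sequences from C. difficile does not make them particular to it. Much of the normal gut flora will amplify and carry the same guide target, and those organisms vastly outnumber C. difficile even in most carriers. Other diarrhoeal bacteria could contribute too, but neither they nor the mismatch tolerance of a 37°C reaction are needed to explain the signal. You should expect almost every adequately extracted stool to be Cas13a-positive.

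That abundance also weakens the Cas12a negative. Plentiful 16S template can consume the shared RPA reagents before a scarce tcdB target amplifies. This could plausibly hide low-level toxigenic carriage, and spiking a little tcdB template into stool extract would show by how much.

You can conclude only that amplifiable bacterial DNA was present and tcdB was not detected. The result says nothing about non-toxigenic C. difficile carriage. Replace the 16S target with a validated species-specific one, such as C. difficile tpi or gluD, and check tcdB sensitivity in that duplex. For direct evidence, culture and toxin-type the isolates, or detect the 115 bp sequence that replaces the pathogenicity locus in non-toxigenic strains.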